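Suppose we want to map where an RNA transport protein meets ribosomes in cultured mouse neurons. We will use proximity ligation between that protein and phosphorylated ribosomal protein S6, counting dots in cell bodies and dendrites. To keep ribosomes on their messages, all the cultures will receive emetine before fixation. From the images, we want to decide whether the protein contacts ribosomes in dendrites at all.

A dot forms when two antibodies bind close enough for their attached DNA probes to template a circle, which is then amplified. So the count depends on proximity, and also on both targets being present and reachable.

Now, you might expect a firm stall to protect those dots. Yet for one RNA-binding protein in HeLa cells, emetine reduces them. So does an hour of cycloheximide at 200 µg/ml, with the tagged, overexpressed protein, whereas 100 µg/ml for 15 minutes preserves them. Whether neurons respond this way is open, so empty dendrites after emetine would settle nothing.

We therefore image drug-free neurons alongside a background control. If we need stabilization, we try the 15-minute cycloheximide treatment and compare its counts with the drug-free ones in each compartment. Before attributing any decline to the protein leaving ribosomes, we measure both antibody targets and check a sucrose gradient.

Our map will come from briefly treated neurons only if they match the reference. Otherwise, we draw it from drug-free neurons.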